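Dear colleague,

When you see a stain, how do you know that its owner is there? In plant roots, a red reporter meant to stay inside one cell's endoplasmic reticulum can partly remain free and pass to adjacent cells. The resulting halo looks like weak gene activity in cells that merely received the protein.

In cultured mouse inner ears, people count sensory cells by their surface hair bundles. Cisplatin can remove a cell's body and leave the bundle standing, so the count modestly overstates survival. One marker has moved and the other has lingered, but each testifies to something that isn't there. Now to your plan.

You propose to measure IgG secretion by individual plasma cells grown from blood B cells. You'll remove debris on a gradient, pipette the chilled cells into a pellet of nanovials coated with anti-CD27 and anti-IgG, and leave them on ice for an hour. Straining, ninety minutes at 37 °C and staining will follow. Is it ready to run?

In that pellet, every cell's output can reach every detector, and a signal that both spreads and persists will make producers seem commoner than they are. Plasma cells release some IgG despite the ice. It wanders like the root reporter, and once captured it remains like the bundle, however well you wash. You would report non-secretors as weak secretors.

Those microscopists can spot their impostors by looking more closely, but borrowed IgG stains just like a cell's own. So make two changes first. Add unconjugated anti-IgG to the cells, at about 25 µg/mL, before they enter the pellet, and remove it before warming with two 1 mL cold rinses on the strainer. Then cut your ninety minutes to about thirty, because longer capture can fill the nanovials until strong and moderate secretors look alike.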